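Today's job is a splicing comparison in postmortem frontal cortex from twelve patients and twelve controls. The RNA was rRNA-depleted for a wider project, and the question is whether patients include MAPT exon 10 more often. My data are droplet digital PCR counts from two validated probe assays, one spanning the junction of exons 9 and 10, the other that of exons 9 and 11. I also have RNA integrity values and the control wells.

Extra splicing in depleted cortex RNA makes me ask how the junctions were detected. If STAR or HISAT2 had inferred them from short reads, some might be unspliced repeat reads divided between nearby copies. I would then check flank similarity and genomic copy number before believing a group difference, particularly among unannotated junctions.

My numbers, though, come from probes detecting two established splice products in droplets. No read was ever aligned, so an aligner cannot have invented either junction. The usual analysis applies.

I will check the no-template and no-reverse-transcriptase wells, confirm that positive and negative droplets separate cleanly, and exclude saturated wells. For each assay, the mean copies per droplet is the negative natural logarithm of the fraction of negative droplets. After correcting for dilution, inclusion is the concentration of the 9–10 product divided by the summed concentrations of both products. I will average technical replicates within each donor, compare the groups with RNA integrity as a covariate, and report the difference with its confidence interval.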